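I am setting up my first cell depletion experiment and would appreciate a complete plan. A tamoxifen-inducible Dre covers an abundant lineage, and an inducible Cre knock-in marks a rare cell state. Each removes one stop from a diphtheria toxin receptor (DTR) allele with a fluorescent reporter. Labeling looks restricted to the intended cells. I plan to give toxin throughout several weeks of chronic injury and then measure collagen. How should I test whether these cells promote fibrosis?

Your most important control carries the broad Dre driver and DTR, lacks Cre, and receives both tamoxifen and toxin. Dropping Dre instead is tempting because it matches the knock-in. However, Dre leaves an entire lineage behind one stop, where slight read-through could allow repeated injury. Controls without Dre escape that injury, so useful depletion looks weaker and neutral depletion may look harmful.

1. List the cells that each driver alone leaves behind one stop. Estimate unintended killing as population size × fraction recombined × probability of lethal leak. Without leak measurements, suspect the largest population first.
2. Breed both single-driver DTR controls and a control with both drivers but no DTR, if you can. If only one is affordable, choose Dre-plus-DTR littermates.
3. Pilot the full schedule in tamoxifen-treated Dre-plus-DTR mice without the injury, with and without toxin. Measure cell death, collagen and an organ damage marker, such as ALT for liver. Clean fluorescence is insufficient, because very little DTR can sensitize a cell.
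4. Select the shortest course that depletes the target with little background damage. Revalidate before exceeding four weeks, and switch systems if background nears the expected effect.
5. Put every group in the main experiment on identical tamoxifen, toxin and injury schedules. Leaving out either drug hides the artifact.
6. Score fibrosis by region as well as overall. For example, CCl4 mainly injures pericentral liver, so periportal or midlobular scarring confined to Dre-plus-DTR carriers, including triple-allele mice, suggests unintended damage.
7. Estimate the benefit against the Dre-plus-DTR group, and state that this leaves the Cre knock-in and recombinase effects unmatched.

The supporting evidence is limited and qualitative, and leak remains a proposed explanation, so let your pilot guide you. The choice of control may change if dosing is brief, the driver populations are similar in size, or your construct proves functionally tight.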